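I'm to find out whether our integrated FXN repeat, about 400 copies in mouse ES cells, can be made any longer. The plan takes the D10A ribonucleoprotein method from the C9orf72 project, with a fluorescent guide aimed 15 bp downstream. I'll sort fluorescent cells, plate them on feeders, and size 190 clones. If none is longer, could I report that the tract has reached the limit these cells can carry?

Failed electroporation would be the obvious worry, but sorting will enrich for cells that received the complex.

What bothers me more is that I'd be judging what one repeat can do with a stimulus established for another. Motifs don't all answer to the same kind of damage, and the reason hasn't been worked out. A blank result may therefore describe the stimulus and say little about the repeat.

My stimulus is a single-strand nick, which lengthens C9orf72 but may leave FXN untouched. I could announce a ceiling at 400 copies, and stop the project, when the tract can still grow. Even for this guide, zero in 190 would allow a true rate of about 1.6%, and it wouldn't speak for other positions or the opposite strand.

The more useful test is one adjacent double-strand break. At FXN this leaves the great majority of tracts alone, yet can put another 100–240 copies on about 3% of clones. That rests on little evidence, and other groups have had mixed results, so I need to see it in our line.

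I'll add an arm with 120 pmol of wild-type Cas9 and 230 pmol of guide per two million cells, and pick 300 colonies on day ten, along with untreated subclones. Cut-site indels will tell me whether the enzyme worked. I'll run PCR beside parental DNA and send any larger products for long-read confirmation before saying anything about a limit.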